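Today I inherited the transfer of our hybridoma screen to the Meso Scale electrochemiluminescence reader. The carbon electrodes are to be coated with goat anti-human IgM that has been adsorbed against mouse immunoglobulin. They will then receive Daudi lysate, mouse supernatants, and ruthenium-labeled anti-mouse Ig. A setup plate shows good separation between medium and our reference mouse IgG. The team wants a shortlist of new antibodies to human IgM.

The reader will count any mouse antibody held at the electrode, however it got there. Our setup plate never asked whether the coat holds mouse IgM, which it may do even after adsorption. If so, I could deliver a shortlist of irrelevant IgM secretors.

I therefore want a companion plate on which IgM is invisible. I will use ruthenium-labeled protein G over an F(ab')2 coat, as whole goat antibody would attract the label everywhere. The anti-mouse Ig plate stays for its better sensitivity across subclasses.

I am extrapolating from slim ELISA evidence, so I will first try nonspecific mouse IgM at a culture-like concentration, with and without coat and lysate. Light from the coat-only condition on the original plate would expose the problem. On the companion plate, that IgM must stay dark while our reference IgG still signals.

Lysate-dependent hits on both plates go forward to purified antigen and to IgM-bearing and IgM-free cells. Isotyping will rescue weak IgGs among the remainder. Any IgM clone we care about needs electrodes coated with antigen alone.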